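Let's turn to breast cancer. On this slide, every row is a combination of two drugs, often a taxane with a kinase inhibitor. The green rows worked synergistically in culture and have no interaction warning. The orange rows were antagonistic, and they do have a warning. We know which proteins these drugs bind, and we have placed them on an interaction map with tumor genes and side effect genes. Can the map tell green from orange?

You'd bet that orange lies nearer the toxicity genes. By shortest paths, though, green tends to be nearer, and nearer the tumor genes too. So proximity doesn't mean danger.

Ask where the signal preferentially goes. Start a random walk at both drugs' targets, with restart probability one half. Rank the other genes by their final probability, cut at the elbow, and run preranked enrichment. Now green generally scores higher for disease, and orange for liver injury and overall toxicity. Remember the exceptions, however: heart and nerve toxicity may stay reversed.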